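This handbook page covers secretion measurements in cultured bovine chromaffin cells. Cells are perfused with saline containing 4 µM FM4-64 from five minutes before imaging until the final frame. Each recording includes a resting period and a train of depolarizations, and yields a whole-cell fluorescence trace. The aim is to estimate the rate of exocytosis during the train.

Slow dye escape biases rates inferred from destaining. Those assays need a flowing scavenger and, because results differ among labs, your own FM2-10 comparison. Here dye remains in the bath and fusion adds stained membrane, so analyze normally.

1. Confirm a flat baseline, because surface staining must have equilibrated.
2. Subtract background and divide by resting fluorescence, which expresses added membrane relative to the original surface.
3. Take the rising slope as the exocytosis rate, because retrieved membrane stays labeled and the signal accumulates.
4. Leave scavenger out, since it would bind the dye you need.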